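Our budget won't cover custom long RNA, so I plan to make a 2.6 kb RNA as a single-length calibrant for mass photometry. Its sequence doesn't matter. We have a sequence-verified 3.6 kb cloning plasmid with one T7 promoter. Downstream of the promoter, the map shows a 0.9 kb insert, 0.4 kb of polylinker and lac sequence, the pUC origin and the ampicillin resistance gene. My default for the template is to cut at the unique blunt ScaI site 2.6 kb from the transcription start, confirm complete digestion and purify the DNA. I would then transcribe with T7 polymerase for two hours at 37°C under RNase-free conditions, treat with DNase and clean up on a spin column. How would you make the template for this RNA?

Let's see, ScaI leaves a blunt end, so we avoid the spurious initiation that 3′ overhangs encourage, and you're confirming digestion, which deals with long transcripts from uncut circles. T7 can add a nucleotide or two, but that's under a kilodalton on roughly 840, which mass photometry won't resolve. DNase and the column should remove the template, nucleotides and tiny abortive products. The column will keep any long truncated RNA, though, so we need nearly every polymerase to reach the end.

What does it travel through? The insert and lac sequence account for 1.3 kb, so the other half of your RNA is the origin and part of the ampicillin gene. You're using the origin as filler, but it's also a pair of transcription units. It encodes the replication primer and, on the opposite strand, the small regulator RNA I, which ends at an intrinsic terminator, a hairpin followed by a run of uridines. T7 polymerase can stop at that kind of structure too.

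Direction matters, then. In the usual pUC layout, going from lac through the origin toward the ampicillin gene, you're traveling the same way as RNA I, so you meet its terminator in the working orientation. It lies toward the far end of the roughly 0.6 kb origin, around 1.8 to 1.9 kb from your start.

I can't say what fraction would stop there, but I'd expect a second product near 600 kDa alongside the full-length one. Mass photometry counts individual molecules, so that would put an extra peak in your single-length standard. Cutting before the origin gives you only 1.3 kb, and gel purification costs yield and risks damage with every batch. Since the sequence doesn't matter, it's easier to transcribe something else.

So I'd make the template by high-fidelity PCR of 2.6 kb from within a long coding sequence you can borrow, with the T7 promoter and a GGG start on the forward primer. Choose a stretch whose sense strand has no hairpins followed by T runs and no ATCTGTT, T7's other pause and termination motif. Purify the amplicon, transcribe and clean up as you planned, and confirm a single band on a denaturing gel before calibrating with it.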